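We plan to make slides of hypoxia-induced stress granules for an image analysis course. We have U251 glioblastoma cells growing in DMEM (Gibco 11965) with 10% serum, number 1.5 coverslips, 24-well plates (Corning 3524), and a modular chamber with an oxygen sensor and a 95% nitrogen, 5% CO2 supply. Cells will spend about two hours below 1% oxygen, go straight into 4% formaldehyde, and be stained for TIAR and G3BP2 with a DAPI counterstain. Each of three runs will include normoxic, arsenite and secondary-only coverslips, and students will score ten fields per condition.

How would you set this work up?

The sensor reports oxygen in the chamber gas, which is a fair guide to the medium in an overnight exposure but less obviously so over two hours. Half a millilitre in these wells is about 2.6 mm deep, and a rough diffusion estimate puts the cells below 1% some 45 to 60 minutes after a thorough flush. The delay scales with depth squared, so 300 microlitres cuts it to around twenty minutes. Polystyrene also releases stored oxygen, but the cells sit on impermeable glass and consume oxygen themselves, so special plates seem unnecessary.

Granules could dissolve on reoxygenation, although going straight into formaldehyde leaves little time for that. Medium pH should hold, because the gas contains the usual 5% CO2. Mistaking debris for granules is also a small risk, given two markers and a secondary-only control, provided students look for cytoplasmic puncta containing both proteins and ignore nuclear TIAR.

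The strength of the response is less certain. This DMEM is high in glucose, which may cushion energy stress, so hypoxia could give fewer positive cells than arsenite. That does not justify removing glucose or serum, since the slides would then show a different stress. A partial response suits a scoring exercise, and the arsenite coverslips already distinguish weak induction from failed staining. Ten fields per condition should supply ample cells, with the three runs serving as the replicates.

The work can go ahead as planned, using 300 microlitres per well in every condition. Grow the cells to about 60% confluence, keep the chamber humidified at 37°C, and time the two hours from when the sensor falls below 1%. Fix as soon as it opens, stain each run's coverslips together, and have students report the fraction of granule-positive cells in fields chosen on DAPI alone.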